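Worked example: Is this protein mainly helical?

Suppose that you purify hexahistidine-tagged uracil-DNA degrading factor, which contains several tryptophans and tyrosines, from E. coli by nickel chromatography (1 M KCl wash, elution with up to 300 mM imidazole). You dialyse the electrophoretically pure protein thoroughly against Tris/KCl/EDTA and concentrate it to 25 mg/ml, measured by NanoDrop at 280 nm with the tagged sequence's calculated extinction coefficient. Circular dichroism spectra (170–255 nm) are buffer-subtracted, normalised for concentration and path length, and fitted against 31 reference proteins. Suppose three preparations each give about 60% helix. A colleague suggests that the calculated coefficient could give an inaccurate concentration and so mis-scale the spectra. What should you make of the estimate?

The fit compares the sample's ellipticity per residue with that of independently calibrated reference proteins. An error in concentration or path length therefore does not cancel, and three preparations sharing one coefficient and cell would reproduce it. What matters is its likely size.

A calculated coefficient assumes that the tryptophans and tyrosines absorb as they do in typical proteins. With several of each, it is usually good to roughly 5%, occasionally 10%, and the tag has been included. Treating helix content as approximately proportional to amplitude, a 10% error would move 60% to about 54–66%. A true content of 40% would require the actual concentration to be about one and a half times that measured, far beyond the likely coefficient error.

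The sample could also differ from the references by containing other absorbers at 280 nm. Bound nucleic acid is plausible for this protein and would escape both a protein stain and the buffer blank, but the 1 M KCl wash should strip most of it, while thorough dialysis removes imidazole. Any remaining absorbance would overstate concentration and so tend to understate helix.

Finally, chloride, Tris and EDTA absorb strongly at the shortest wavelengths, and subtraction cannot restore lost light. However, 25 mg/ml suits a cell only a few micrometres thick, which greatly reduces buffer absorption. With the usual path calibration and detector cutoff, losing the lowest few nanometres would still leave the diagnostic helical bands near 192, 208 and 222 nm.

The estimate stands. The protein is mainly helical, at about 60% with a rough uncertainty of five to ten percentage points from scaling and fitting, and the calculated coefficient is adequate for that conclusion.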